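Whatever we add to living material in order to observe it may change the activity under observation.

Zebrafish embryos are routinely kept still with the anaesthetic tricaine. If it is present during mild heating, however, a fluorescent reporter for the heat shock gene hspb11 fails to respond. The reporter probably senses the muscle activity that warmth provokes, which anaesthesia prevents.

Newly copied DNA is often marked with the building-block analogue EdU. A dose that normal yeast tolerates can severely impede replication in a mutant defective in DNA packaging, for unknown reasons. In both cases, a standard aid to measurement produces a deficit that gets blamed on the organism.

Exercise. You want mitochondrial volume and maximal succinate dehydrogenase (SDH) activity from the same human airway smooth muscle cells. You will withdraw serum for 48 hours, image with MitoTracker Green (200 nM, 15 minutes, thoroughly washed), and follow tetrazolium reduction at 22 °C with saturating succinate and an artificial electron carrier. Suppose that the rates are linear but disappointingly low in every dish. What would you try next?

Solution. Look for something that touches the working structure in every dish. Its effect will be invisible in comparisons, because no sample escapes it. Here the dye corresponds to tricaine or EdU, and SDH activity to the suppressed response, although no common mechanism is implied. You risk reporting healthy cells as poor in enzyme.

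This routine MitoTracker Green loading lowers SDH activity in these cells, and neither washing nor the carrier prevents it. Tricaine can be postponed until the response is over, but mitochondria are imaged before this assay, so change the label. Transduce with matrix-targeted GFP for 24 hours at 37 °C before withdrawing serum, as this leaves activity detectably unchanged. Compare 20–30 labelled, imaged cells with as many unlabelled sisters, whose rates should match. Remeasure the volumes too, because GFP gives higher volume densities than MitoTracker and the two sets cannot be pooled.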